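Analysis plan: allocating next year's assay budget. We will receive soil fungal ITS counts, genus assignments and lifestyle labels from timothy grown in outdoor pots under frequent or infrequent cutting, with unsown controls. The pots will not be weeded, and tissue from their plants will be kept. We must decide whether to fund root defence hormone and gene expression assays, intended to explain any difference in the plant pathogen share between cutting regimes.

The assays make sense as an explanation only if the responding fungi plausibly attack timothy. A significant difference in the guild total cannot establish that. It can come mostly from one taxon, and the label means only that a genus typically attacks some plant. Such dependence is established for one other grass in one soil, so we will test for it here before committing money.

First, we will rank the guild's variants by abundance and identify which taxa respond to cutting. Genera will be tested by negative binomial regression, controlling the false discovery rate.

Second, we will estimate the cutting effect on pathogen share and diversity twice, once with the whole guild and once without the dominant responder. The budget report will show both estimates, their intervals and their P values. The change in effect size will carry most weight, because an effect can lose significance without going away.

Third, we will check the leading taxa's identifications and search the literature for their hosts. We will distinguish fungi that plausibly infect timothy, including generalists, from specialists on other plants, and see whether the former respond. No taxon will be set aside simply because it is dominant.

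Fourth, we will list the weeds and mosses in sown and unsown pots. A fungus confined to sown pots might be following their shade, moisture or companion plants, so that distribution will not be used to name its host.

Funding will then follow the result:

- If the effect persists among plausible timothy pathogens, we will fund the assays, treating induced defence as a hypothesis.
- If it fades without one taxon that is a known timothy pathogen, we will report mostly that taxon's response and focus the follow-up on it.
- If it fades without one taxon whose host is uncertain or reportedly another plant, we will neither claim nor deny changed pressure on timothy. We will first try examining timothy and companion tissues separately for infection, since DNA alone does not show disease, and hold the assay money until then.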